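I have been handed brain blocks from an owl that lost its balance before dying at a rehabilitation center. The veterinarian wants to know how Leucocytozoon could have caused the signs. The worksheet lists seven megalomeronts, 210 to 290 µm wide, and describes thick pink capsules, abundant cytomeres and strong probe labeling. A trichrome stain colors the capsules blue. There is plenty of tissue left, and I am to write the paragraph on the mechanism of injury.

My explanation depends on what those capsules are. The worksheet mentions no central body, the enlarged host nucleus of a megalomeront. Ordinary meronts packed into a vessel would fit everything listed, and then I could be overlooking obstructed brain vessels. Trichrome cannot decide this because both walls contain collagen, and the probe says nothing about stage.

I will order adjacent 2 µm sections for H&E, hybridization and alpha-smooth muscle actin, plus deeper levels in case a central body was missed. If Haemoproteus is also present, I need separate genus probes, since its megalomeronts lack that body.

For actin, I will retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes. Normal vessels on the slide will guide the dilution. I am looking for labeled muscle layers or pericytes in or just around each wall.

Capsular myofibroblasts can also label, so the anatomy must agree across sections. I will look for a flat to cuboidal lining, branches, connections to infected capillaries and erythrocytes within an intact wall. Intactness matters because a ruptured megalomeront can admit blood. Poorly separated, grape-like meronts, paler at the edge and darker centrally, would add support.

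Where actin and anatomy agree, I will write "intravascular meront cluster," give a cluster diameter, and record occlusion, gliosis and inflammation. One enlarged cell with a central body remains a megalomeront. Anything else becomes "large exo-erythrocytic structure, stage undetermined."

Only then can I draft the paragraph. If vessels are plugged, I can propose impaired blood flow as a contributor to the signs. These criteria rest on very little material and their accuracy is unknown, so I will trace each suspected vessel through the levels and keep my conclusion tentative.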